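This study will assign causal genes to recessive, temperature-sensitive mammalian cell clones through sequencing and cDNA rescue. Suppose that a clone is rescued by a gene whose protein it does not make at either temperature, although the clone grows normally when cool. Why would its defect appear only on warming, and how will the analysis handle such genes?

A cell can require a gene only at high temperature, so complete loss can produce a conditional defect. Mouse FM3A cells lacking DIAPH3 are the established case. The reason remains unresolved: heat might create the requirement, or it might disable a backup protein. Under either explanation, a missense-only search would miss the gene. We will therefore retain homozygous truncating and missense variants absent from the parent, including those in genes dispensable at 37 °C. We will shortlist by the general process affected and test both classes by rescue.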